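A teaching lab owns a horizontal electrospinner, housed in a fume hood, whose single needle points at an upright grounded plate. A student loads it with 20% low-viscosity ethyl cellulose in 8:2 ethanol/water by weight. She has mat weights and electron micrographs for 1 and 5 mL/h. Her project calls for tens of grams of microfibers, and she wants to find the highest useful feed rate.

**1. The usual search stops at the first unstable rate, which sets the limit far too low. Why does it fail?**

It assumes that spinning never recovers. This solution behaves badly near 10 mL/h, and horizontal spinning can produce clumps at intermediate rates, yet uniform fibers can form at 150 mL/h. Rapid flow probably keeps the tip from drying.

**2. What should she run, and what marks success?**

After checking that her pump can sustain the pressure, she should run 1, 10, 30, 60, 100, and 150 mL/h regardless of poor results along the way. Success is a continuous jet from a cone that has retreated into the needle. In place of wet splashes, microscopy should reveal separate, porous, bead-free microfibers, more alike in width than those made at 1 mL/h.

**3. How far can she rely on this?**

The evidence is narrow, and the 100–150 mL/h window describes downward spinning on one apparatus. Gravity's role is unsettled. She should repeat her fastest good run and point the needle downward if the instrument allows.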